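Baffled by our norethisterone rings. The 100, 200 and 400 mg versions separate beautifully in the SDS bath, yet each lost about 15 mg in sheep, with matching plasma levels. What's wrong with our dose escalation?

Your rings are probably fine, but loading isn't controlling the dose in sheep. Norethisterone is poorly water-soluble, so even the 100 mg ring likely saturates the thin film of vaginal fluid around it. Release then depends on how fast the tissue removes drug, and extra loading only extends duration. The SDS bath removes that limit, so the strengths separate.

First confirm the residual assay against unused rings from each batch, since 15 mg is under 4% of the highest load. The matching plasma levels suggest the result is real. Then run all three strengths at 39°C in a few millilitres of surfactant-free simulated vaginal fluid, replaced daily, using end-sealed segments if necessary. Converging profiles at concentrations near measured solubility would support this explanation. If they still separate, examine the used rings for a surface deposit and retest them in SDS before and after cleaning.

To escalate, increase the surface area touching the mucosa. Comparing one 100 mg ring with two is the quickest test, and rings with different lengths of medicated segment can then provide graded doses. If you need much higher exposure, consider a solubilising formulation or norethisterone acetate, checking either in a few sheep first. If you only need systemic dose ranging, injections will get you there sooner.

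Keep the SDS test for batch control. To predict release in sheep from it, fit a separate slowing factor for each strength from the used-ring assays, since one shared factor cannot reproduce a ceiling.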